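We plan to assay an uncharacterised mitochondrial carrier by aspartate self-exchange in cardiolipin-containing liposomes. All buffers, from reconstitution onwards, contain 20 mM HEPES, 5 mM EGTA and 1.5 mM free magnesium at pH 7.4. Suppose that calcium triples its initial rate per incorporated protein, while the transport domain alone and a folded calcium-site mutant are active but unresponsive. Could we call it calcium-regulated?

Best answer: Comparing a substance with its absence always makes me pause, because nonspecific effects get counted as specific ones. Marrow mast cells, for instance, bind antibodies regardless of target, and an antibody-free control makes them look positive.

The liposome version arises when chelation leaves anionic lipids without divalent cations at low salt. Transport can disappear, probably through membrane destabilisation, and calcium brings it back whether or not there is a sensor.

That requires a control deprived of divalent ions, and yours has 1.5 mM free magnesium, matched to the calcium condition. Your sensor-free construct would also be working equally well in both, as supported membranes should allow. So yes, run it as planned, and report that result as calcium regulation through the site you mutated.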